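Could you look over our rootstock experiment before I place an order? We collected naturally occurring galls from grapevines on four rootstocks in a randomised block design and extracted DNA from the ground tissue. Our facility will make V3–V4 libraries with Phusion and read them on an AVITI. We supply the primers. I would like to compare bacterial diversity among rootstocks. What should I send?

Most people would send 341F/785R, but that pair also amplifies organelles, and chloroplast could take four-fifths or more of your reads. I suggest this plan instead.

1. Align against both grapevine organelles, and place the reverse primer's final base at a position conserved in bacteria but different in chloroplast. This can remove nearly all chloroplast signal with no blocker.

2. Have that primer made with a phosphorothioate bond between its last and penultimate bases. This matters most, because Phusion will otherwise be likely to trim the mismatch and bring chloroplast back. If you cannot get the bond, request non-proofreading Taq.

3. Screen database coverage, requiring the final five bases to match. Choose another approach if Cyanobacteria, Chloroflexi, Planctomycetes or Synergistetes matter to you.

4. Have one extract per rootstock sequenced with each pair. Reports disagree about how reliably proofreading undoes suppression, so test the facility's actual mix.

5. Wait until chloroplast is demonstrably almost gone before budgeting on a tentative 30–90% bacterial share. Most of the balance will be mitochondrial.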